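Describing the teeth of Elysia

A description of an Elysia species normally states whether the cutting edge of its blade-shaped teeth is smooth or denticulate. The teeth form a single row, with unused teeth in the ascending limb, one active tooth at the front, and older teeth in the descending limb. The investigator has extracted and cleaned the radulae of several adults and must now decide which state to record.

It is customary to inspect the active tooth and dismiss older ones as worn. However, a smooth active tooth can share a radula with denticulate descending teeth. Use scanning electron microscopy on every accessible, fully formed tooth in both limbs, tilting before accepting an edge as smooth. Record each by position as denticulate, smooth or unscorable. Call the radula smooth only if neither limb shows denticles. Where both states occur, report both, and do not separate species on this character alone. The frequency of mixed radulae is unknown, so examine several adults.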